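Pink colonies on a plate from irradiated soil may be Deinococcus, a bacterium that can survive the treatment. Even a few survivors may multiply in moist soil and inflate counts of a strain added later.

People adapting to a rotated cursor probably keep aiming slightly when told to stop. Where their deliberate correction is large, this leftover inflates estimates of unconscious learning. Each procedure is trusted to abolish something, and circumstances enlarge what escapes.

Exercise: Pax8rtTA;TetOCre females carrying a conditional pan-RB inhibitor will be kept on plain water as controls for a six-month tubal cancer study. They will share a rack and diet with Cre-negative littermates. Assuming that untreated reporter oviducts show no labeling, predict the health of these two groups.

Solution: Withholding an inducer is being equated with lacking the enzyme, yet suppression usually leaves a remainder that growth can magnify. Cells that recombine spontaneously resemble the surviving bacteria, and plain water, like the instruction to stop aiming, guarantees no zero. This particular line recombines in thymic epithelium without doxycycline. Expect the Cre-negative mice to stay well, while their untreated sisters risk fatal thymic overgrowth despite normal oviducts.

Validation must therefore cover organs that the mutation could damage, beyond those predicted by the promoter. Collect thymus from about six never-treated and six treated reporters. Score keratin-positive cells, because abundant thymocytes would dilute a whole-organ signal. If these are labeled, pilot the cancer genotype with and without doxycycline, following breathing and thymus weight.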